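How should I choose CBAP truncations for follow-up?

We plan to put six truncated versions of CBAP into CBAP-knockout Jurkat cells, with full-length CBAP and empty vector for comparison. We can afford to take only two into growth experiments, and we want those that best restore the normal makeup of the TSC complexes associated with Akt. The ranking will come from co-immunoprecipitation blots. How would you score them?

Score them in pan-Akt pulldowns. CBAP knockout in Jurkat cells raises the TSC1 recovered with Akt, but TSC1, TSC2 and TBC1D7 pulldowns show no change. With those baits, even your empty vector would look rescued, and the ranking would be meaningless.

Precipitate total Akt from every line, include IgG, and blot for Akt, TSC2 and TSC1. Calculate TSC1/TSC2 in each eluate, using TSC2/Akt to see whether overall binding is steady. Take forward the two truncations that keep binding steady and bring TSC1/TSC2 closest to the full-length value.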